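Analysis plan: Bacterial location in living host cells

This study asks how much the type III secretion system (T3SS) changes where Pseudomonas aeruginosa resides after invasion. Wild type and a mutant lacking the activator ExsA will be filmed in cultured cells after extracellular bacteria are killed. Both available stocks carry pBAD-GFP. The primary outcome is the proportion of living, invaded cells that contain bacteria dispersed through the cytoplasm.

The wild-type stock needs arabinose to fluoresce, and that induction can weaken secretion and reduce the very spread being measured. Because the mutant stays in vacuoles regardless, the contrast would tend to shrink. We will therefore replace the wild type's plasmid with a T3SS-promoter GFP reporter and induce only the mutant, in which that reporter would stay dark. Wild-type estimates will refer to T3SS-expressing bacteria, as vacuolar bacteria with the system off go unseen. Since supporting evidence is narrow, we will first measure wild-type spread under each label.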